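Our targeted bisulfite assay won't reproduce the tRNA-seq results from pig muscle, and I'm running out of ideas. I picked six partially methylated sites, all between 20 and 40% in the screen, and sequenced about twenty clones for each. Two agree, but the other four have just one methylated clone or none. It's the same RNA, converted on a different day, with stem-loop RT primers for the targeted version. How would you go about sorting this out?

My best bet is that incomplete conversion inflated the screen, since structured tRNAs can convert differently between batches. Sampling won't explain four misses: at 30% methylation, one or zero clones in twenty happens under 1% of the time.

I'd check these in order:

- Look for incomplete conversion in the screen reads. If the retained C travels with other unconverted Cs, discard reads with three or more outside known sites and recalculate.
- Check for misassigned reads. The screen may pool isodecoders that your primers distinguish, so recount using only reads matching the cloned sequence, ignoring the queried base. If some pooled genes encode T there, especially at 20, 20a or 20b, a modified U (probably acp3U) can be misread as C by TGIRT and mimic m5C. Look for C in those genes' reads without bisulfite.
- Consider targeted assay bias. Stem-loop primers select particular 3' ends, primers covering potentially methylated Cs can favour converted molecules, and m1A or m1G can block RT. Move primers off those Cs, and match the screen's enzyme and any demethylation.

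The quickest bench test is to run the targeted assay on both converted batches, if any remains. A difference between batches implicates conversion, while low values in both point to mapping, misreading or assay bias. Otherwise, convert afresh with repeated denaturation and split it between methods, including an unmodified tRNA transcript and your two concordant sites as controls.

Sequence the amplicons directly, with UMIs added at RT, because clones can be PCR siblings. If disagreement persists, isolate the tRNA for LC-MS/MS.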